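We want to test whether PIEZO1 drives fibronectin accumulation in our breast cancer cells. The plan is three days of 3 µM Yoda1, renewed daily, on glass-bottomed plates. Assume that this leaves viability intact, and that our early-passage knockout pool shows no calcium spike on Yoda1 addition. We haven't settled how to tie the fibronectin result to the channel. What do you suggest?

Toxicity would be most people's first thought, but your cells tolerate the regimen. The gap lies between validating a drug at the moment of addition and interpreting it days later, by which time other pathways may have contributed. Relying on the missing spike could give PIEZO1 credit for fibronectin that would accumulate without it.

Losing PIEZO1 often prevents Yoda1's slow effects, including fibronectin increases in some cell types. Other late protein changes can partly persist, however, and experience varies among labs, so test fibronectin itself.

Give knockout and scrambled-guide cells the whole regimen, each with matched vehicle, in three or more independent experiments. Recheck calcium loss at each passage. Compare the two log fold changes, assign the channel only the share that disappears, and confirm with siRNA. If the pool still responds, repeat in validated null clones. Loss of the response there would implicate leftover functional cells, while persistence would support off-target action.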